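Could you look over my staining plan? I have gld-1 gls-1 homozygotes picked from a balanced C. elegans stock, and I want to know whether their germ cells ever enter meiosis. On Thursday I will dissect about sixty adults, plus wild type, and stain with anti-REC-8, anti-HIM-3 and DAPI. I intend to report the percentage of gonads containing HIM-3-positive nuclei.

Your images will arise from two things: the stage a cell has reached and the proteins its genotype lets it accumulate. Removing RNA regulators can erase a marker while leaving the transition intact. In gld-1 gls-1, cells enter meiosis with undetectable HIM-3, so your count could suggest a complete block even if every gonad has entered.

Change Thursday's stain to anti-phospho-SUN-1, anti-REC-8 and DAPI, about 24 hours after mid-L4. The antibody must be phospho-specific, because total SUN-1 is present before meiosis.

Working from the distal tip, find where nucleoplasmic REC-8 drops strongly and crescent-shaped nuclei appear. Call the gonad positive if nuclei beyond that boundary have phospho-SUN-1 at their envelopes. Isolated stained nuclei may be dividing and are insufficient. Do not demand pachytene or gametes. Call it negative if nucleoplasmic REC-8 persists throughout without meiotic shapes or staining.

Wild type checks the antibodies, GLH-2 checks penetration, and gld-3 nos-3 supplies a negative control. Agreement among the three readouts decides the score. Report the positive fraction and markers, claiming entry only.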